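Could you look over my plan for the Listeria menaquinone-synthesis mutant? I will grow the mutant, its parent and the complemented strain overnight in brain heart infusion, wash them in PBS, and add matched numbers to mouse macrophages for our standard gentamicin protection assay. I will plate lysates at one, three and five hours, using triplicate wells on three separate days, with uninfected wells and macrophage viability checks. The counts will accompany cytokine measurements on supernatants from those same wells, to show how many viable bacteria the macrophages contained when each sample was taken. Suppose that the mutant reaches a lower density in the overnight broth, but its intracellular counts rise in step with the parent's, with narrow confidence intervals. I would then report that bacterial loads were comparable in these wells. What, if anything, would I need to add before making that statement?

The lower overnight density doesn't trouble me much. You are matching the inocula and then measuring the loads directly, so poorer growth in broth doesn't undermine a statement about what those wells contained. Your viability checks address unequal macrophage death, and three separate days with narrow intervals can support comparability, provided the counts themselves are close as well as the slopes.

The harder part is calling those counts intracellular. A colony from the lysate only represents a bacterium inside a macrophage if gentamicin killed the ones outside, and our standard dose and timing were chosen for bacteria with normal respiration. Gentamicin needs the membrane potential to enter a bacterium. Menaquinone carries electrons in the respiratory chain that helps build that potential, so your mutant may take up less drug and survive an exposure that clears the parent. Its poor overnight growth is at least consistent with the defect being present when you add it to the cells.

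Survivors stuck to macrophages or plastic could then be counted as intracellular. Is there any sign of that in the result you describe? It would be a real concern with a single harvest, or with mutant counts that started high and then stalled or fell. Yours climb alongside the parent's across three harvests in the presence of the drug, on three separate days. Surviving gentamicin for a while is much easier than multiplying in it at exactly the pace of a protected population, so bacteria outside are a poor explanation for that agreement.

Nor does the statement depend on why the mutant keeps up. It might be living on menaquinone retained from the broth, which would matter for a claim that it can do without synthesis inside cells. Whatever supports them, the bacteria you plate were alive in the same wells, at the same times, as your cytokine samples.

Go ahead with the plan as written. With the counts you describe, you can report comparable bacterial loads in these wells at one, three and five hours without a further experiment.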